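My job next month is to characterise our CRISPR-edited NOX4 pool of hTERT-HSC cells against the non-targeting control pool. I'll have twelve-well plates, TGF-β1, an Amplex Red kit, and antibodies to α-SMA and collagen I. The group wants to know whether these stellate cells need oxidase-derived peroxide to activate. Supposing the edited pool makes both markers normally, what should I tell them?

I couldn't tell them much from that alone. In such pools, TGF-β stops raising peroxide, but the resting level is higher and NOX1 maintains marker induction. Not every lab gets the same result, so I have to check ours.

That means eight conditions, crossing the two pools with scrambled or NOX1 siRNA and with vehicle or 2 ng/mL TGF-β1. I'll confirm NOX1 protein loss, read Amplex Red at 24 hours, and blot the markers at 48.

I'll plot H₂O₂ / (mg protein × hours). Setting each pool's vehicle to one would wipe out the baseline difference I'm looking for. When I profile the other oxidases, a flat NOX1 signal won't excuse it, since it needn't rise to sustain the response.

If induction suffers only with both depleted, I'll confirm that in unedited cells and LX2, then report redundancy. Lingering high peroxide would suggest another source, and I'd consider independence only with low peroxide and intact induction. The siRNA goes on this week's order.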